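When is an unstimulated reference really at baseline? In primate retina, responses to weak flashes in darkness can read high after earlier illumination, which probably relaxes the circuit's usual suppression. Removing a stimulus does not necessarily remove its effects, so any reference measurement may carry traces of what preceded it.

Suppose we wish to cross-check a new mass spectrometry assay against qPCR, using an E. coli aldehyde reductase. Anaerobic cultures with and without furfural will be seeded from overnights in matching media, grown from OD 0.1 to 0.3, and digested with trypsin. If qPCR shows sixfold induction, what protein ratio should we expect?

This reference also follows closely on another condition. The untreated culture resembles the retina returned to darkness, and its overnight the illumination. Although nothing was added, fermenting overnights generate acetaldehyde, whereas treated ones may clear their furfural and relax. With one third of the biomass inherited, illustrative inoculum levels of ten times normal in the control and twice normal in the treated culture yield a ratio near 1.2. An accurate assay would look insensitive.

The ratio may thus fall far below six because the control inherited more enzyme. Evidence for this is circumstantial, but neither matched media nor a lack of stationary-phase markers dismisses it. Measure both inocula, and judge the assay on cultures kept exponential for about eight doublings, when carryover should be small.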